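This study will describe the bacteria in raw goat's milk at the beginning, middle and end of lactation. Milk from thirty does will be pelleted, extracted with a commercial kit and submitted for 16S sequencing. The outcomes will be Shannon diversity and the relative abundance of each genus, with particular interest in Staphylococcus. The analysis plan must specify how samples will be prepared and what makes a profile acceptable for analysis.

Acceptance will rest on recovery of a known community. In raw cow's milk depleted of fat, casein and host DNA, beating alone gives lower Staphylococcus and Streptococcus shares and Shannon diversity than enzymes, heat and shorter beating combined. PowerFood amplicon yields are similar, so yield cannot serve as our criterion. Findings vary between laboratories, and we will treat the effect as a risk to check in goat's milk.

The provisional extraction will use lysozyme plus mutanolysin (30 minutes, 37 °C), proteinase K (30 minutes, 55 °C), heating (10 minutes, 70 °C), beating and column purification.

We will first extract goat samples and a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium in triplicate, with and without enzymes, holding all other steps constant. Changes in shares or diversity exceeding replicate variation will count as an enzyme effect. Since greater force need not improve accuracy, digested mock will also receive gentle and hard beating.

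All lactation stages will then be processed at the setting closest to the mock's composition, retaining enzymes unless they add little or reduce accuracy.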